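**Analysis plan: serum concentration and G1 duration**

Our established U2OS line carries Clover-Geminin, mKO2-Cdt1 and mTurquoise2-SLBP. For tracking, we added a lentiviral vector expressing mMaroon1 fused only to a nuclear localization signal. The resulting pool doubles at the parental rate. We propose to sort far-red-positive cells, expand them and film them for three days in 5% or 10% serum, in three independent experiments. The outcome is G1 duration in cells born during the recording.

A constant far-red marker raises concern when it is H1-Maroon1, because stable lentiviral expression of that linker histone fusion may impair U2OS proliferation. In that case it is best deleted before packaging. Our marker contains no histone, and the pool grows normally. We will therefore keep it and sort on it as proposed.

1. We will set the far-red gate against the original three-color line and collect live, positive single cells.
2. We will segment and track nuclei in the far-red channel, subtract local background from each phase reporter and inspect tracks at divisions.
3. We will measure G1 from division to the sustained rise in Geminin, using one threshold for both serum conditions.
4. We will treat cells that are lost, or remain Geminin-low when filming ends, as censored and report their share.
5. We will estimate median G1 duration from Kaplan-Meier curves for each condition within each experiment.

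The reported effect will be the mean of the three paired differences, with its confidence interval.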